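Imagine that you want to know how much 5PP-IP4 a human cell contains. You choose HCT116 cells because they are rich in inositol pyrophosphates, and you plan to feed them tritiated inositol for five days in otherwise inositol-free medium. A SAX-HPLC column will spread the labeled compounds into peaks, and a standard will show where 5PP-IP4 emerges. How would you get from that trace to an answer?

You'll be tempted to count the whole matching peak. But delete both IP6K1 and IP6K2, and although that peak drops sharply, some of it stays. We suspect another IP5 isomer. Meanwhile, a minor IP5 peak beside it grows, so pooling them mixes a rise with a fall. Locate both with standards and integrate them separately. Then compare wild type with the double knockout on your gradient, normalizing to lipid counts. If the peak vanishes, count it all. If anything survives, call that unidentified, and call only the difference IP6K-dependent.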